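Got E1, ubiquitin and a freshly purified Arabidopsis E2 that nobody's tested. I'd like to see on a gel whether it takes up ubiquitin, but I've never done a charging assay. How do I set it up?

Look for an ATP-dependent shift of about 8 to 10 kDa on a non-reducing gel that disappears with DTT.

1. Mix 100 nM E1, 5 µM E2 and 50 µM ubiquitin in 40 µL of 50 mM HEPES pH 7.5, 100 mM NaCl and 5 mM MgCl2. Desalt DTT-rich stocks first.
2. Add 2 mM ATP and incubate for 10 minutes at 25 °C, alongside a no-ATP control and ideally a known active E2.
3. Split into SDS buffer with and without 100 mM DTT, boiling only the reduced half.
4. Run a 15% gel and stain with Coomassie, spacing the sets apart because DTT diffuses.

A DTT-resistant shift suggests autoubiquitination. If nothing shifts, try 500 nM E1 for 30 minutes, then remove any bulky N-terminal tag.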